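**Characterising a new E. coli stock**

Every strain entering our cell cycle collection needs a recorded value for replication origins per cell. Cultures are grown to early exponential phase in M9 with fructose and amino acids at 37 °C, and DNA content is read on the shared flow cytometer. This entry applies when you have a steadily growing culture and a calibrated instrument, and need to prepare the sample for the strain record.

Most people reach for chloramphenicol because it stops translation quickly. However, initiation lingers, inflating counts by perhaps a quarter despite clean peaks.

1. Add rifampicin (300 µg/ml), which stops initiation sooner, together with cephalexin (36 µg/ml), which prevents division.
2. Incubate for about four hours so that forks finish.
3. Record mean chromosomes per cell, since each origin yields one chromosome.
4. Mark completed, division-blocked chloramphenicol counts as upper bounds, because they can include late initiations.
5. Check both drugs on a divided culture, because results differ among labs.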